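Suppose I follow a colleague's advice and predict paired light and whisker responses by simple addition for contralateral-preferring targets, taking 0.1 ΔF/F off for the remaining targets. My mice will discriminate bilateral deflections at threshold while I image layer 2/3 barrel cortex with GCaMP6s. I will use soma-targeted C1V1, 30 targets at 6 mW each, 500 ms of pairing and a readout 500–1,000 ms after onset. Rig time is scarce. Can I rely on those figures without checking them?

You can rely on the pattern for planning, but run a short pilot before fixing the numbers. Under your conditions, activated targets that favour the contralateral whiskers add their two responses in full, while untuned and ipsilateral-preferring ones come in roughly 0.1 ΔF/F low. These are class averages, and the amount you subtract should come from your own preparation.

A few sessions will do, at 6 mW and one weaker setting. Randomly mix light-only, bilateral-only, paired and blank trials at about 15% apiece. Fill the rest with unilateral trials, and use those to sort activated targets by side (rank-sum, p < 0.05). In each class, add the light-only and bilateral-only means and subtract the paired mean. Expect almost nothing left over for well-driven targets and a positive gap elsewhere, and note whether the gap changes with the light response.

Your colleague's rule omits untargeted whisker-responsive neighbours, which lose around a fifth of their whisker response, so reduce those too. Once the pilot agrees, begin with simple addition for well-driven contralateral-preferring targets and subtract your measured gap from the other targets.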